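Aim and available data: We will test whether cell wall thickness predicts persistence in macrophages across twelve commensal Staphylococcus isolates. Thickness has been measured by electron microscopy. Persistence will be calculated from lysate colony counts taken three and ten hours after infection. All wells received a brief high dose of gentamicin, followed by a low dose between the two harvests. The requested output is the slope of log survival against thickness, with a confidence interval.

These counts arise from bacterial growth, macrophage killing, and any action of gentamicin taken up by pinocytosis. Even low doses can penalize sensitive isolates, creating or hiding a relationship with thickness. No established correction exists, so the regression will use new measurements.

After the short kill, we will wash three times and incubate without antibiotics. We will plate supernatants initially, midway and at harvest, accepting runs only when their counts per well are small relative to lysates. We will then regress log(final count / baseline count) on thickness. Differences that appear only under gentamicin and track susceptibility will be treated as suspect.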